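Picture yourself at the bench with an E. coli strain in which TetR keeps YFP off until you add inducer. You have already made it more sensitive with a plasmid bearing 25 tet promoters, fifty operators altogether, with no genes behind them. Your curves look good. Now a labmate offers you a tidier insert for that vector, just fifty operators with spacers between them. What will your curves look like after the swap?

You want to say that fifty is fifty. But take operators out of their promoters and they hold TetR more effectively. Your off state should get brighter, your fold induction should shrink, and your curve should slide toward lower doses. Why? Perhaps polymerase gets in the repressor's way, since it can start transcribing without a gene. That is still a hypothesis, and the ranking rests on narrow evidence. So run both plasmids side by side, add dilutions at the bottom, and if you want your old curve back, try fewer than fifty.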